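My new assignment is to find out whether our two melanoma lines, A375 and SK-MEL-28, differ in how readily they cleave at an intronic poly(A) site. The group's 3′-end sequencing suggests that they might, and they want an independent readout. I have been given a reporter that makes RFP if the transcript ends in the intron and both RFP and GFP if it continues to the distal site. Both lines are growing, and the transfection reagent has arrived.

A reporter on free plasmid does not necessarily reflect how a cell processes its own genes. It can track site strength and inhibition perfectly well yet blur the difference between two lines. Cleavage is coupled to transcription, so chromatin, elongation or copy number might explain this, but the cause is untested.

That makes genomic integration my priority. I need two doxycycline-inducible piggyBac constructs, one with the intronic site and one without, plus rtTA and a resistance marker. Co-transfecting transposase to make three separate polyclonal pools for each construct in each line should average out insertion effects.

I should budget about a fortnight for selection. An unselected dish without transposase will tell me that the plasmid is gone when induction leaves it dark.

After a 24–72 hour pilot to see when ratios settle, I'll induce both lines side by side. From RFP-positive cells I'll take median log2(RFP/GFP), then subtract each line's no-site value. The higher line cleaves more in the intron. Since this approach rests on little evidence, I'll see whether our endogenous intronic sites point the same way.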